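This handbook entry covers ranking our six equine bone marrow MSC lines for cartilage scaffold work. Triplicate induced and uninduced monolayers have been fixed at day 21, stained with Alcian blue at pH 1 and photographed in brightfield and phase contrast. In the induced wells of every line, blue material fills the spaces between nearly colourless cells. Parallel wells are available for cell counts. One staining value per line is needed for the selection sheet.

Total dye misleads when some lines hold the stain within their cells, because those lines can read high yet build little cartilage. Here the photographs place the stain overwhelmingly outside the cells in all six lines, so ordinary extraction is appropriate.

1. File the photographs, since extraction removes the pattern they record.
2. Rinse all wells equally, so that unbound dye does not contribute.
3. Add the same volume of 6 M guanidine hydrochloride to each well, seal and rock overnight. Equal treatment makes the extracts comparable.
4. Read absorbance near 620 nm against a reagent blank, diluting as needed to stay within the linear range.
5. Subtract each line's mean uninduced reading from its mean induced reading to remove baseline staining. If you want deposition per cell, first divide each reading by its matching cell count.
6. Rank the lines, recording ties wherever differences fall within replicate scatter.
7. Confirm the leaders after 28 days in scaffolds, because a monolayer is only a screen. Check safranin O, type II and type I collagen, and mineralisation.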